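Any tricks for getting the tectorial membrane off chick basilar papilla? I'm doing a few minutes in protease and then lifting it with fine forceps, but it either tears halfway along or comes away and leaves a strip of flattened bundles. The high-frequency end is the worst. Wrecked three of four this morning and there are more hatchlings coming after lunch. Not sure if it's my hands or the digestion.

It's more likely the digestion than your hands. Tearing and a strip of flattened bundles both suggest that the membrane is still attached when you pull, so give it longer before adding more enzyme.

For this afternoon, I'd try the following:

- Remove the tegmentum vasculosum completely before digesting. Leftovers at the narrow, high-frequency end can shield it from the enzyme and snag the membrane.
- Use fresh subtilisin (protease type XXIV) at about 50 µg/ml for 15 to 20 minutes at room temperature. If yours is a different enzyme or much stronger, start by doubling your current time. Let the solution warm up first.
- Rinse in saline with 0.1% BSA, then hold the tissue by its cartilage, or pin it, so that you aren't chasing it around the dish.
- Grip the membrane at the wide, low-frequency end and peel slowly toward the base, lifting just clear of the epithelium. Dragging it across the surface mows down bundles.
- Regrip near the peeling edge as you go, because pulling on a long free length encourages tearing. If it resists, give it another three to five minutes in enzyme.

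Use the first bird to settle the timing, with one ear at 10 minutes and the other at 20, and inspect the bundles before and after peeling. If the membrane stretches and tugs the epithelium, digest longer. If it turns mushy or hair cells round up and extrude, cut back. If it releases easily but leaves a local scrape, the forceps are touching, and bundles that are flat before peeling point to damage while opening the duct.

Should the base still stick, work its edge free with an eyelash or a gentle stream from a pipette. Oblique light against a dark background makes the membrane much easier to see. Check your forceps under the scope before the birds arrive, too, since tips that don't meet cleanly will shred even a well-digested membrane.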